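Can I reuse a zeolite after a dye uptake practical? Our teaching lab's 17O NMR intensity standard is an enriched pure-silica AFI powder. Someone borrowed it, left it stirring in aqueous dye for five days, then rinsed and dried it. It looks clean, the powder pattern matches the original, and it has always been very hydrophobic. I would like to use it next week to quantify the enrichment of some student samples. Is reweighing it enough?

No, recalibrate it. AFI exchanges framework oxygen with liquid water despite being hydrophobic, and the bonds re-form, so diffraction can look unchanged after label has gone. Other pure-silica zeolites exchange roughly 10–50% in a week of stirring, but you need your own figure. Compare the dry powder's short-flip-angle 17O MAS intensity per milligram with a known standard that has never been wet, allowing several percentage points of uncertainty. Otherwise, losing a fraction f inflates every student's result by 1/(1 − f). Lend out unlabelled powder next time.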